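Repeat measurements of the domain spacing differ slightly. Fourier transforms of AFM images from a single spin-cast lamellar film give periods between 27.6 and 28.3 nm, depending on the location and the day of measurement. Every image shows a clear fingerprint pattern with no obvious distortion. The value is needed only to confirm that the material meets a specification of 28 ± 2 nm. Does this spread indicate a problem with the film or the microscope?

No, that spread is normal, and the material meets your specification. Your values lie within about 0.35 nm of their midpoint, or just over 1%, and even the lowest is 1.6 nm inside the allowed range of 26 to 30 nm.

Differences this small are expected from thermal drift, scanner behavior, slight local variation in the pattern, and the precision of locating a Fourier peak. In a 2 µm scan, for example, one frequency pixel corresponds to about 0.4 nm at this period. Clear, undistorted fingerprints give no reason to suspect either the film or the microscope.

Provided the AFM's routine lateral calibration is current, no further measurements are needed. Report the period as approximately 28 nm, with an observed range of 27.6 to 28.3 nm and the number of images, and record it as a pass.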